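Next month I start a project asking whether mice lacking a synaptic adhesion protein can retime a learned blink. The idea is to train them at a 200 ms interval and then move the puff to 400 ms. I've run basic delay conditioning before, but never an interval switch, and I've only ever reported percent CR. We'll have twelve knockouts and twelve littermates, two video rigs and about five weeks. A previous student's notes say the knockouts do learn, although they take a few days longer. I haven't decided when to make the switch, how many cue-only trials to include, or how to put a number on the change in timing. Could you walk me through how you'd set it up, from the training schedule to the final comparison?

I'd switch each mouse after it reaches a learning criterion, so slower acquisition doesn't masquerade as poor retiming.

1. Habituate for three days, with surgery and recovery completed beforehand. Balance genotypes across rigs and run blind.
2. Train daily with 100 trials, 20 of them cue-only, at 10 to 15 second intervals. Allow about seven hours per rig daily.
3. Switch after three consecutive sessions above 60% CRs. Cap acquisition at 18 sessions and report nonlearners separately.
4. Give everyone 12 sessions at 400 ms. Use the same cue duration throughout, say 430 ms with a 30 ms puff, so only puff timing changes.
5. Record at 200 fps or more, and score probes to 800 ms, counting closure above 10% as a CR. Small random lid movements also pass this threshold and can make weaker learners look mistimed, so plot amplitude against latency to spot them.

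Make peak time on probe CRs your primary measure, with onset and amplitude secondary. Compare genotypes on the shift between the last three sessions of each phase, fitting single trials with genotype by phase plus amplitude, and random effects for mouse, its phase shift and its sessions. Check that the genotypes overlap in amplitude. Report the difference in shift and its confidence interval with and without amplitude, since adjustment can hide a real effect on both size and timing. A similar model of genotype by session then tests retiming speed.

If staggered switching is impractical, switch everyone after session 18, which also equalizes exposure. Either way, inspect single trials: mice may keep the early peak and add a second, which comparing closure at 200 and 400 ms will catch.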